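A hasty observer would say that gently isolated leaf hairs lack pectin, since a few minutes in Toluidine Blue leaves them pale. Given an hour, however, they turn purple, as roughly handled hairs do almost at once. The pectin is there, and undamaged walls probably just admit the dye slowly.

An oily insecticide invites a similar mistake. Fully dissolved in ethanol, it can leave citrus psyllids unharmed, yet it kills these insects when a trace of surfactant is included, probably by helping it spread over and cross their waxy surface. In both cases, an apparent property of the target seems to depend on the route to it.

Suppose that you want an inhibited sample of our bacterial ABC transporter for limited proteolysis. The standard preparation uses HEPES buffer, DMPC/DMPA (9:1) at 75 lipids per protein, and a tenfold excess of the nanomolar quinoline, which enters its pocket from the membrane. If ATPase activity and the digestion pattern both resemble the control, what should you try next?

The quinoline corresponds to the dye or insecticide, and the bilayer to the wall or wax. An unchanged digest could therefore mean an empty pocket, although it would read as binding without a change of shape. This inhibitor needs about a 300-fold excess in DMPC/DMPA but only tenfold in POPE/POPG. Poor penetration is a plausible, unproven explanation.

The other remedies don't transfer directly, because surfactant could disturb the liposomes and longer waiting isn't known to help. Simply raising the dose is risky too: at 300-fold, drug could make up 80% of the membrane's molecules.

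1. Reconstitute in native-like POPE/POPG (4:1) alongside the standard mixture, both at 75 lipids per protein.
2. Titrate each from equimolar to at least 300-fold, preincubating for one hour at room temperature.
3. Normalise each series to its own solvent control, and confirm that the switch preserves basal activity.
4. Repeat the digest at a verified low dose, with a fresh drug-free reference in the same lipids.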